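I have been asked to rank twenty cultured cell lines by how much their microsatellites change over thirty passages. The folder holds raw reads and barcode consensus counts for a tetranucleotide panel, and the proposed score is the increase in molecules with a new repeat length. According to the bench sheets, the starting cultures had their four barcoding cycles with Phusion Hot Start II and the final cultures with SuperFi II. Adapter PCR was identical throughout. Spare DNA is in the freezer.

First I need to measure how much stutter each barcoding enzyme produces, because enzyme and passage changed together. A slip in the tube looks just like a repeat lost in the cells.

I would have called these enzymes equivalent, since both proofread and have DNA-binding domains, but those features don't reliably predict slippage. SuperFi II could give about double the background, making stable lines look unstable. Nor can I dismiss four cycles, which can count for more than the adapter step. Early errors can take over barcode families, so the relative gap will persist in my consensus counts.

I'll request libraries from a stable, known single-source DNA with both enzymes, using the original lots if possible and our usual adapter PCR. Per locus, I'll divide n−1 and n+1 reads separately by all assigned reads, then repeat on consensus families with at least three reads.

Simply halving the final values won't do, since that factor rests on thin evidence. If the backgrounds differ, I'll have both passages remade with one enzyme before ranking anything.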